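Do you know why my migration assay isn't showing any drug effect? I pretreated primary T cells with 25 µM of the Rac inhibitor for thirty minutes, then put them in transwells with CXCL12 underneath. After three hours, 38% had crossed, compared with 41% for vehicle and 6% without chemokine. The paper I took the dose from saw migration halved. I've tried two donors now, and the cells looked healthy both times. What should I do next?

My first suspicion is that the inhibitor wasn't present during migration. The common Rac inhibitors are reversible, so if you washed it out or added it only to the insert, the cells could recover well within three hours. With 38% against a 6% background, the assay itself is working.

I'd consider these causes, in order:

1. The drug was lost or diluted. Keep the pretreatment, then include it at full concentration in both chambers. Use 0.5% BSA instead of serum to reduce binding, and make a fresh stock.
2. The dose or compound doesn't suit your cells. If it's NSC23766, 25 µM is low, and 50 to 100 µM is more usual. It also mainly blocks Rac activation by Tiam1 and Trio, whereas T cell chemotaxis relies heavily on DOCK2. Check whether the paper used resting cells, blasts or a cell line.
3. The endpoint is hiding a partial effect. Slowed cells can catch up by three hours, especially with a strong stimulus. Read at 60 to 90 minutes with submaximal CXCL12, around 10 to 30 ng/ml, and 3 or 5 µm pores.

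For the next run, compare vehicle, your current protocol, and continuous drug at 25, 50 and 100 µM if your compound's solubility allows, reading at one and three hours. Include cells pretreated with pertussis toxin (100 ng/ml for at least two hours) to show that you can detect inhibition. Use counting beads and a viability dye, so that toxicity doesn't pass for an effect.

Alongside that, measure Rac-GTP by pull-down or G-LISA about 30 to 60 seconds after adding CXCL12, with and without drug. If activation persists, the inhibitor isn't working, and I'd switch to one with a different mechanism, such as EHT 1864, which binds Rac directly, titrated from 5 to 25 µM. If Rac is clearly suppressed and early migration is still normal, your negative result is probably real under these conditions, and I'd confirm it in a third donor.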